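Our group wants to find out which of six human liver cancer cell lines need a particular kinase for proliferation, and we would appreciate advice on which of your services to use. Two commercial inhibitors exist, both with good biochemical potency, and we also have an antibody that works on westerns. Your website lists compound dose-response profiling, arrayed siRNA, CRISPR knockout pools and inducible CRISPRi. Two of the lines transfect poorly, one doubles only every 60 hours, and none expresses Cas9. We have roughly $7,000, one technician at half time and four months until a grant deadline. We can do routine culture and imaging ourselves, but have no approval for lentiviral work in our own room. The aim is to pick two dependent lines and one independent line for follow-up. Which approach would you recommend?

We recommend dose-response profiling of all six lines, followed by CRISPR knockout pools to confirm your candidates. Inhibitors give a quick ranking, but even potent ones can stop growth through other kinases. A line that resists both may also still need the kinase, for example if it pumps both compounds out. Check DepMap first, since your lines may already have free knockout data.

In month one, profile both compounds at nine threefold dilutions from 10 µM, over about three doublings, which means seven or eight days for the slow line. Include day-zero counts so that slow growth isn't mistaken for resistance.

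In months two and three, take two sensitive lines and one resistant line into knockouts, adding a reserve if affordable. Request electroporated Cas9 protein and synthetic guides, which needs no virus or Cas9 line and usually works in poor transfectors. Use two independent guides, plus safe-locus and essential-gene controls. Your technician can confirm protein loss by western and image growth for two weeks. Start promptly, because unedited cells overtake dependent pools, and call a line independent only if it grows with the protein nearly gone.

Reserve about two thirds of the budget for knockouts, subject to a quote, and keep month four for repeats. If that proves too expensive, siRNA is the fallback for lines that transfect well. Save inducible CRISPRi for the grant itself, as it normally needs lentivirus and months of line building.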